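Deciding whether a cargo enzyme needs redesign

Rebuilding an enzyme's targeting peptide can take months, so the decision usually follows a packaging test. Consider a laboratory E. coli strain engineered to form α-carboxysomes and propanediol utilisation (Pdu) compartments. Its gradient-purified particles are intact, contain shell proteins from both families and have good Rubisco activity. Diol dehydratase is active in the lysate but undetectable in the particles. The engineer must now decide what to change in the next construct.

Postpone redesign until you have split a fresh culture, performed both established purifications without alteration, and tested each for both enzymes. Dehydratase-filled particles may simply have been left behind. Finding Pdu shell protein does not show that they were recovered, because shell components mix far more than cargoes do. The basis of the selective recovery is unresolved, so a combined procedure offers no assurance.

To isolate carboxysomes, rinse half the cells in TEMB (10 mM Tris-HCl pH 8.0, 1 mM EDTA, 10 mM MgCl₂, 20 mM NaHCO₃). Disrupt them in TEMB plus 10% CelLytic B and protease inhibitors, using twelve 30-second sonication pulses separated by 30-second pauses. Centrifuge for 10 minutes at 12,000 × g, then spin the supernatant at 47,000 × g, initially for 30 minutes. Layer the pellet, resuspended in TEMB, over 10–50% sucrose. After 30 minutes at 105,000 × g, immunoblotting should locate particles around 40%.

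To isolate Pdu compartments, rinse the remaining cells twice in 50 mM Tris-HCl pH 8.0, 500 mM KCl, 12.5 mM MgCl₂ and 1.5% 1,2-propanediol. Combine two parts of this buffer with three of B-PER II. Cells from 400 mL need 25 mL, supplemented with 25 mg lysozyme, 2 mg DNase I, 5 mM mercaptoethanol and protease inhibitors. Agitate gently at room temperature for 50 minutes, clarify as before, and pellet for 20 minutes at 20,000 × g. Wash in the buffer-detergent mixture and resuspend in 0.2 mL of 50 mM Tris-HCl pH 8.0, 50 mM KCl, 5 mM MgCl₂ and 1% propanediol. Finish with three one-minute clearing spins at 12,000 × g.

Accompany the four assays with blots for both shells, electron microscopy, and two-colour cell imaging for shared cargo. Since present knowledge rests on Salmonella alone, purify single-operon E. coli controls by each method.

Dehydratase in intact Pdu particles argues for keeping the construct. If both preparations lack it, examine the lysate and discarded fractions before blaming targeting.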